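DNA origami, made by folding a long strand with many short ones, is often cooled over days. Folding can finish within hours, however, and the remaining warmth mostly adds clumps, probably because finished pieces stick together.

Frozen shrimp digestive gland releases its nuclei simply on thawing in buffer. The customary detergent can then ruin them, probably because they are already exposed. Both treatments go beyond what the job requires, at the product's expense.

**Exercise**

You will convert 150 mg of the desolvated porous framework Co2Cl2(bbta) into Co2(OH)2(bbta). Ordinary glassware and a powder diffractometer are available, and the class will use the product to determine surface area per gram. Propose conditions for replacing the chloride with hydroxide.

**Solution**

The treatment's severity is open, and surplus severity can attack what has just been made. Strong base, like prolonged warmth or detergent, may overshoot. The published KOH method can yield significant Co(OH)2, probably by stripping cobalt from the framework, and this would depress the measured area.

Unlike the detergent, the base cannot be omitted, and unlike the origami, the remedy is not a shorter treatment. Choose a weak base and plenty of it. Soak three times in 150 mL of fresh 1 M aqueous ammonia, for 24 hours each at room temperature, then wash in water for three days. Results differ between laboratories, so check for Co(OH)2 by diffraction, and confirm the exchange by chlorine analysis.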